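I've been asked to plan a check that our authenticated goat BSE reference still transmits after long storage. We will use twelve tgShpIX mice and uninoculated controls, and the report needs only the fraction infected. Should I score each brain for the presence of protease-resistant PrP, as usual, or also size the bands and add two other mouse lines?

A familiar marker in a particular host makes me pause, since markers used to assign identity can be shared in untested settings. Goat BSE sometimes gives scrapie-like 21K in tgShpIX, although tg501, with identical PrP, gives only 19K. If I were identifying an isolate, I'd need individual typing and evidence of lower transmission efficiency in ovine VRQ mice than in ARQ and bovine PrP mice.

But the error needs band size to decide something. My stock's identity is settled, and a 21K brain is just as positive as a 19K brain. Some may well appear without changing my fraction. I'll use the one line, score presence or absence, and report positives over animals assessed.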